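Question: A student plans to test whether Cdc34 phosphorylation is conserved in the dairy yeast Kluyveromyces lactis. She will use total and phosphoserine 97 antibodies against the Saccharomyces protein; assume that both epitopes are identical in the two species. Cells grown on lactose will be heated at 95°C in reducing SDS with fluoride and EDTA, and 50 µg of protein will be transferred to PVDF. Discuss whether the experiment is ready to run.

Model answer: Failure of the antibodies to cross species is the natural objection, but identical epitopes answer it. The weaker point is that presence or absence will be judged from just one kind of extract. An assay sees only what handling leaves visible, so a mark that the cell never made and a mark obscured on the way to the assay give the same reading. Finding the protein that carries it cannot separate the two.

If the student obtains a total Cdc34 band alone, she may therefore report an evolutionary difference that really reflects her lysis method. There are specific grounds for doubt. In Saccharomyces, extraction in hot SDS can eliminate the phosphoserine 97 signal in spite of inhibitors, with the protein still readily detected. Its cause is unknown, and whether it extends to K. lactis has to be tested.

She should first divide a culture into two snap-frozen pellets and process one as proposed. The other should be broken with 0.5 mm glass beads, in three one-minute bursts with cooling, in about 300 µl of cold buffer containing 1% Triton X-100, 50 mM NaF, 5 mM EDTA and protease inhibitors. It should be loaded unheated beside the first, at 50 µg each, and probed with both antibodies. A band unique to bead lysis, and sensitive to phosphatase treatment, would show that the hot extract misleads. An equally good band in the hot extract would justify her original plan.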